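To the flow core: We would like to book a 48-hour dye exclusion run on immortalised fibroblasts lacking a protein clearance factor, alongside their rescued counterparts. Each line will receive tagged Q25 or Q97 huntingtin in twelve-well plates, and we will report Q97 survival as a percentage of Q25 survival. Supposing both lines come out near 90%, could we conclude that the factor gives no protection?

Thanks for the details. Your only benchmark is itself a substantial intervention. When a benchmark shifts the outcome the way the test does, the gap between them understates the effect. Fly neurobiologists meet this with an inactivated blocker of synaptic release, which can slightly alter neuronal branching, possibly through leftover activity.

For you, the supposedly inactive version is Q25. Imagine survival of 100% with Q25 and 90% with Q97 in rescued cells, against 70% and 63% in the knockout. Both give 90%, and you would dismiss a real rescue.

So matching percentages wouldn't support that conclusion. Non-expanded huntingtin can be selectively toxic where protein clearance is impaired. Please bring reagent-only and tag-only wells for both lines too. We'll check the raw reagent-only viabilities, then normalise every construct, including Q25, to its own line's value. Control toxicity that disappears on rescue would suggest protection against general expression stress. A claim about the expansion itself would still require Q97 to fall below Q25.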